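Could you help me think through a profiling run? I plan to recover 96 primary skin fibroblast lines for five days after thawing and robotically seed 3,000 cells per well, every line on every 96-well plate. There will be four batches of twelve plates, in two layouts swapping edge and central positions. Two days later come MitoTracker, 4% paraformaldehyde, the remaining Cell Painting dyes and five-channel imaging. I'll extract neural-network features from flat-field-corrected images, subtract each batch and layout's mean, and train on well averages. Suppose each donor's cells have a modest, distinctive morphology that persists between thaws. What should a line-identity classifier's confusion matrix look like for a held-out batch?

I'll start with how much information the classifier gets. Each line has one well on each of 48 plates, giving 36 training wells and 12 test wells when a batch is held out. Averaging hundreds to thousands of imaged cells reduces cell-to-cell noise by roughly tenfold to fiftyfold, so a modest, persistent donor difference can become clear at the well level.

Could batch variation swamp it? Every line shares every plate, so staining and imaging shifts are largely common to all lines. Subtracting the batch and layout mean removes the additive part without removing donor differences, because each mean contains the same donors. A poor thaw of one line would survive that correction, but it would need to rival the distance to the next most similar donor across many features. Given recovery time and morphology that persists between thaws, I expect that for only a minority.

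Position deserves a closer look, because each line returns to the same two wells in every batch, and mean subtraction doesn't remove edge effects. However, evaporation and temperature mostly produce broad gradients, which are poorly suited to distinguishing 96 individual lines, and swapping edge and centre makes them less useful still. I can check this with the planned data by training on one layout and testing on the other in the held-out batch. A classifier reading position would name the line that previously occupied that well.

I expect a 96-by-96 matrix with a strong diagonal, with accuracy far above the chance level of about 1% and probably most of the 12 wells correct for most lines. Errors should be sparse, concentrated among similar-looking donors and the occasional line that recovered unusually. The exact accuracy needs the experiment, but I expect the diagonal to survive the layout swap and would run the design as planned.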